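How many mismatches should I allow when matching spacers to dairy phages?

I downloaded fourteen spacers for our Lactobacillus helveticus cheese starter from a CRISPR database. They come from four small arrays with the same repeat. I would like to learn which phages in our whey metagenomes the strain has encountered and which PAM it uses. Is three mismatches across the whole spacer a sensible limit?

Three is reasonable once you have checked the spacers themselves. In small arrays, automatic annotation can leave part of the repeat on every spacer. Four stray bases add about three mismatches, using up your entire allowance, and they can cover the PAM's position too.

Line up your fourteen in the same orientation, first flush left and then flush right. If several consecutive end columns are nearly identical, transfer that block to the neighboring repeat, cutting where variation begins. One conserved base does not justify trimming. Then run your search with the corrected sequences.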